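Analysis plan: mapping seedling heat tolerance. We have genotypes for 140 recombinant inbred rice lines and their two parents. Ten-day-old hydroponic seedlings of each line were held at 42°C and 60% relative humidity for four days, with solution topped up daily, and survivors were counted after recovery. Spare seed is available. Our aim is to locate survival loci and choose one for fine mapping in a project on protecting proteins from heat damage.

Fine mapping the tallest peak straight away could lead us to a gene for water retention. Over days of heat, shoots can lose water faster than submerged roots supply it, so these scores may partly measure resistance to drying.

We will first repeat the assay at 42°C in both 60% and near-saturated humidity. Humid air should spare more seedlings despite reducing evaporative cooling. A pilot on the parents at three and four days will identify a duration that avoids universal death or survival. We will then run three independent experiments, aiming for 50 seedlings per group and scoring after ten days of recovery.

At each locus, we will fit survival against allele, humidity, their interaction and experiment, with line as a random effect. An allele advantage that shrinks in humid air implicates water loss. One that persists gets priority for fine mapping, although persistence alone does not establish protein protection.

Evidence for the humidity effect comes from one genetic background, so we will check that our parents' leaves lose more water in drier air without being hotter.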